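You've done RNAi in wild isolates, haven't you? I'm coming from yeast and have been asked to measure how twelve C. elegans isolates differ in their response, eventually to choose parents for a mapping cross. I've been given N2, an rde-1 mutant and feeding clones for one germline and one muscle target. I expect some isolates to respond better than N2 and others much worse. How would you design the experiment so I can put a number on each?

I haven't done bench work myself, but I'd run a dilution series and estimate each isolate's EC50, separately for each target, since germline and somatic sensitivity can differ.

Mix density-matched RNAi and empty-vector HT115 to give 100, 50, 25, 10, 3, 1 and 0%. Seed NGM containing 1 mM IPTG and 25 µg/ml carbenicillin, and induce overnight. Pilot with N2 and rde-1, your resistant baseline, then run all strains at 20°C with duplicate plates on three separate days. Bleach the isolates and keep them well fed for three generations first, since history affects RNAi.

Assuming the germline clone is embryonic lethal, feed L4s for 24 hours, let five adults lay for about six hours, remove them, and count unhatched eggs and larvae a day later. For muscle, feed about 50 L1s and score adults blind. If it's unc-22, levamisole makes twitching clearer.

Fit binomial dose-response curves allowing for background and for plate and day variation. An isolate that barely reaches the phenotype's threshold on undiluted food may lose nearly all its response by 50%, so if you see that, add 85, 75 and 67% to locate its midpoint. Report EC50 and response at 100%, using the latter for isolates that never reach half affected. If that's too many plates, screen at 100, 10 and 0%, then titrate the extremes.

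Choose parents that differ reproducibly and give healthy hybrids. Check their zeel-1/peel-1 and sup-35/pha-1 genotypes, because these incompatibilities kill embryos and can mimic RNAi in your cross.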